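Someone sizing long DNA repeats would naturally assume that thousands of input genomes guarantee a representative PCR. Yet the peaks move from tube to tube, possibly because only a few long templates amplify. Reading the same tube again just confirms its accidents.

A modeller may likewise trust a ranking of force fields, the rules governing simulated atoms, after many runs on one protein. But differences between proteins can outweigh those between force fields. Both researchers have measured precision while freezing something that matters.

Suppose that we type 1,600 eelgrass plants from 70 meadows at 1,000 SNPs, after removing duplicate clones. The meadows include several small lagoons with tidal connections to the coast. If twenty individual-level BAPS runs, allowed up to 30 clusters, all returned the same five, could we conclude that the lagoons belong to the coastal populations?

These runs freeze something too, and so cannot reveal its influence. The limit of 30 is our one tube, our one protein. It looks harmless beside five, but in BAPS it also caps the fineness of the initial partition. Large microsatellite analyses can consistently overlook small, weakly separated groups this way, and we should suspect it with SNPs. We might wrongly write off distinct lagoons.

Before concluding anything, cluster the meadows as units and compare log marginal likelihoods on the same data. If the meadow solution wins, our five clusters are demonstrably inferior, because that solution was available to the plant-level search. Lift the limit to 100, 300, 500 and beyond, until the score equals or passes the meadow score and stops climbing.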